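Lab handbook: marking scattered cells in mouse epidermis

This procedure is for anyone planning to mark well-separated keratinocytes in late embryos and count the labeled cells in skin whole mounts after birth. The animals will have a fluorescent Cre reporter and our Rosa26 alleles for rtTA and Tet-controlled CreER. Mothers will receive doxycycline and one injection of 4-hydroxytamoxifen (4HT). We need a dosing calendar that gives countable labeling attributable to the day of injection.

The usual approach is a few days of doxycycline followed by increasing amounts of 4HT, but this never tests whether doxycycline began soon enough. In retinal ganglion cells with these alleles, a start after about embryonic day 5 (E5) labels few or none, even with a large 4HT dose. Whether skin shares that deadline is not established, so find out first.

1. Date every pregnancy from its plug. By the time a female looks pregnant, the early starts are no longer available.

2. Assign starts at conception (E0), at E2–E4, and on the convenient day shortly before injection. This comparison matters most, because it shows whether skin needs early exposure.

3. Fix the doxycycline concentration, 4HT dose and injection day across groups, so that differences reflect the schedule. Amounts worth testing are 0.5–2 mg/mL in water, 1.75 mg/g in food, or both. In retina, an E2–E4 start with intraperitoneal 4HT at E10–E12 gives sparse, dose-dependent labeling, though some regimens give none. Your later injection in skin needs its own calibration.

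4. Add doxycycline-only litters to each schedule. Exposure from conception causes some recombination without 4HT in retina, and such cells would spoil your dating.

5. Count labeled cells in several animals per group. Background glow is not evidence of recombination, and one blank says little: about a third of retinas are blank even on a working regimen. Do not assume that a patch arose from one event.

6. If controls contain cells, try less doxycycline or a later start within the early window. Recount the injected group, since useful labeling may be lost too.

7. If even E0 with 4HT gives nothing, check doses, delivery, driver and reporter, because a late start cannot explain that result.

8. Repeat the calibration whenever the reporter changes, as sensitivities differ widely.

9. Adopt a schedule with countable cells and unlabeled controls. If the late start passes both tests, use it. If only an early start does, schedule all skin work from the plug.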